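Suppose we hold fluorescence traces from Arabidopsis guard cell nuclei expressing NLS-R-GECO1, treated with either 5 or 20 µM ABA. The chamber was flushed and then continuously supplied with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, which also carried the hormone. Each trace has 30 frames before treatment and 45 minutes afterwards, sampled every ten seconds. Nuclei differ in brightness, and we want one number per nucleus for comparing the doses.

Write background-subtracted fluorescence, approximately, as F(t) = A[1 + b(t) + s(t)]. Here A is resting brightness, b is activity driven by the bath, and s is the response to ABA.

Before treatment s = 0, so the 30 frames average to F₀ = A(1 + m), where m is the mean of b. The conventional normalization then gives

y = (F − F₀)/F₀ = (s + b − m)/(1 + m).

The term b matters when nuclei are recorded in opening buffer containing 20 µM CaCl₂, which suffices to drive fluctuations. It then puts spurious peaks in the numerator and enlarges the denominator, and calcium must be omitted during recording.

This chamber received only MES, KCl and sucrose before ABA, and no calcium accompanied the hormone. We can therefore take b and m as approximately zero, which flat pretreatment frames will support. The expression reduces to y = s, and ordinary normalization is valid.

Calculate y for each nucleus, sum (y₁ + y₂)(t₂ − t₁)/2 over adjacent treatment frames, and compare these areas directly between the two doses.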